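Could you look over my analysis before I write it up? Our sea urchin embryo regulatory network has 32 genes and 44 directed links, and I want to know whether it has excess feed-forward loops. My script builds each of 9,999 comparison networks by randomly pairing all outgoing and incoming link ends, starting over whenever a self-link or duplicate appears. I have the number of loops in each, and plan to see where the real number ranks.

Your plan is sound. Motif significance needs checking across separate runs when networks come from successive edge switches, because each resembles its predecessor and a whole run can misjudge the spread. Your script starts afresh every time and discards invalid attempts entirely, so its draws are independent and one batch suffices. You also tally the loops themselves, which matches your question.

Go ahead and find b, the number of comparison networks with at least as many loops as the embryo's. Report p = (b + 1)/10,000, alongside the observed count divided by the random mean.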